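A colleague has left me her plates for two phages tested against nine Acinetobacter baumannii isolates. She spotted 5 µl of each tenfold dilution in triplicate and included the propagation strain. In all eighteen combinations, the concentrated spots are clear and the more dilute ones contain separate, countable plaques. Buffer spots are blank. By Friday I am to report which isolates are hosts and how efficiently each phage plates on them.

I will count the plaques at a well-separated dilution and calculate PFU/ml as the count divided by the product of 0.005 ml and the dilution, such as 10^-6. Dividing by the titre on the propagation strain gives efficiency of plating.

Could these plates be missing hosts? That worry arises when an A. baumannii lawn stays intact or clears without plaques, since the phage may still replicate in broth. Here every combination has individual plaques, which already demonstrate replication. No liquid passage is needed, and I will list all nine isolates as hosts of both phages.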